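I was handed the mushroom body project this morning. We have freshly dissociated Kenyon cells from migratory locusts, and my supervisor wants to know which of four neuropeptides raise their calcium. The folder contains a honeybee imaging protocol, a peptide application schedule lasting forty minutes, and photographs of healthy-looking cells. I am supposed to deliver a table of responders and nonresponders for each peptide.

Ordinarily I would follow the bee recipe and count threshold crossings, but a flat trace might just mean that no dye remains in the cytosol. Cultured locust neurons rapidly pack several common AM ester indicators into compartments and expel them. My last peptide could look inactive merely because it came last, and no drift correction would rescue it.

I will order Cal-520 AM. After washing for 10 minutes in L15 plus 10 mM HEPES at pH 7.3, I will load at 8 µM in that medium for 90 minutes at 30 °C. That works in antennal lobe neurons cultured for at least a week, but I cannot assume it suits fresh Kenyon cells.

So I need a forty-minute rehearsal, watching for bright specks and for dimming in fields kept dark. Some dishes will get 5 µM calcimycin immediately and others at the end. The ionophore needs no receptor, so weak responses would send me back to the loading. I will also finish each real run with it, and call a cell a nonresponder only if calcimycin lights it up.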